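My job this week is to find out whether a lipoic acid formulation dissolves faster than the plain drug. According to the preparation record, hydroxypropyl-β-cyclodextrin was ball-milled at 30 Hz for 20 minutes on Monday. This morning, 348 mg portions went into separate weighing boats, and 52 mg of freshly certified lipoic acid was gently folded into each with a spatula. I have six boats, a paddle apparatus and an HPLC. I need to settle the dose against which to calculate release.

Use the weighed 52 mg as the dose, and run the ordinary dissolution comparison. I would distrust that figure if the lipoic acid had been inside the mill. Local heat and shear at ball impacts can apparently destroy a good share of a fragile, low-melting drug even with cooling, and such powder needs an assay before dosing. Here, only the cyclodextrin was milled. The certified drug was added later by hand, so it met no impacts. Each boat also holds one whole dose, which makes uneven blending irrelevant to the amount delivered.

My procedure is as follows.

1. I'll fill the vessels with equal volumes of degassed medium, enough to dissolve the dose comfortably, and bring them to 37 °C.
2. I'll weigh 52 mg portions of plain lipoic acid from the same bottle as references, so that the starting crystals match.
3. I'll empty each boat completely into its vessel, using the same transfer technique and paddle speed for blends and references.
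4. I'll sample at 5, 10, 15, 30, 45 and 60 minutes, filter immediately, and replace each withdrawal with warm medium.
5. I'll measure the concentrations by HPLC at 215 nm against fresh standards.
6. I'll multiply each concentration by the vessel volume and add the drug removed in earlier samples. That total, divided by 52 mg and multiplied by 100, is the percentage dissolved.
7. I'll plot the means with their spread and compare the early time points, where a difference in rate should be clearest.

In the report, I'll describe the material as a physical mixture with milled cyclodextrin. Faster dissolution could reflect better wetting or complexation in solution, and would not demonstrate inclusion in the dry powder. Nothing in this preparation calls for a recovery correction or a different process, so I can start this afternoon.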